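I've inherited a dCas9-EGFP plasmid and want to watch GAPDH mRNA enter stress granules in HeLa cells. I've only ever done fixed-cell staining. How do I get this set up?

You'll need an sgRNA plasmid targeting the GAPDH 3′ UTR, a matching PAMmer (a 2′-O-methyl/DNA oligo supplying the PAM), and a granule marker such as G3BP1-mCherry. Check that your dCas9 has a nuclear localisation signal, which keeps unbound protein out of the cytoplasm.

First, though, do smFISH with G3BP1 staining on stressed cells. Only a few percent of GAPDH mRNA enters granules, so AHNAK may be a better target.

For movies, transfect about 500 ng total DNA per 24-well-sized glass-bottom well, keeping dCas9 low, then deliver PAMmer with RNAiMAX. Next day, add 0.5 mM sodium arsenite and image dim cells every 2 minutes for an hour at 37°C with CO2, using low laser power.

Always include a non-targeting guide, because dCas9 may enter granules nonspecifically. If unstressed cells show bright nucleoli and no cytoplasmic labelling, one guide cassette may be too little to load the dCas9, so try three to six U6 cassettes on one plasmid.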